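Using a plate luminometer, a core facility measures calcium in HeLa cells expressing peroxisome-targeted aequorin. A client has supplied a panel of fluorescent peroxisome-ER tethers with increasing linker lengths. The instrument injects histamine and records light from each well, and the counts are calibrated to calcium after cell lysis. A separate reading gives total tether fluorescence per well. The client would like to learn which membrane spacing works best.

A well's light is pooled from all its peroxisomes. Each responds according to its native attachments, its synthetic tether load, its location and its gap from the ER. Three requirements follow.

First, well fluorescence = tether on peroxisomes + tether elsewhere. A linker can shift that balance without changing the sum, so dividing by fluorescence cannot equalize the effective dose. Image sister wells with a peroxisome marker, and choose DNA amounts that give overlapping peroxisomal tether signals.

Second, pooling erases location, which linkers can also alter. Measure distance from the nucleus in those images, and treat constructs with dissimilar distributions as confounded.

Third, native attachments can support a tether that would fail alone. Plate the panel and a non-bridging control with and without confirmed ACBD5 knockdown. For constructs A and B, calculate I = (A − B in depleted wells) − (A − B in intact wells), using calcium rises. Estimate I across independent transfections to learn whether depletion exposes a difference.

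Pilot this scheme, since it is unproven in plates. The result ranks constructs. Ranking spacings additionally requires gaps measured by electron microscopy, with comparable targeting, position, contact extent and cytosolic calcium responses.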